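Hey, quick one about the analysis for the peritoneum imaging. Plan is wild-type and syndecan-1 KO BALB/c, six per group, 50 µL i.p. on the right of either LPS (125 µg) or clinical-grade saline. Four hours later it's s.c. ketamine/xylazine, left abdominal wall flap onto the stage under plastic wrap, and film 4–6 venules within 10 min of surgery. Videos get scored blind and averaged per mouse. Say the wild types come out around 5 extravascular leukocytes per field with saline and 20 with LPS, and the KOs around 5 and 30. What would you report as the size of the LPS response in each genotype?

Let's put the four means on the board: wild type goes from 5 to 20, and knockout goes from 5 to 30. Before subtracting, we should ask what that 5 represents. A needle and some saline can irritate the peritoneum, so could it be an inflated baseline? We're giving only 50 µL of clinical-grade saline, on the right, and imaging the left wall, well away from the puncture. Any recruitment should be small, and the LPS animals get the same needle and volume. Even if two of those five cells came from the injection, they would drop out of the difference. They would affect a fold change relative to untouched mice, but saline is the right comparator for the effect of LPS.

Next we have the surgery, since exposing a flap also activates venules. Rolling can rise within minutes, but we're counting cells that have already adhered and crossed the wall, which generally takes longer. To explain the genotype gap, surgery would have to drive ten extra cells per field out of the vessels within ten minutes, specifically in LPS-treated knockouts. That is unlikely against four hours of stimulation, and the matching saline counts give no hint that the knockouts react more to handling.

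So we subtract each genotype's own saline mean and report an LPS response of about 15 extravascular leukocytes per field in wild types and 25 in knockouts, or fourfold and sixfold over saline. The knockout response is larger by about 10 cells per field, making it roughly 1.7 times the wild-type increase. We'd lead with the absolute increases and give that difference of 10 with its confidence interval from the genotype-by-treatment interaction, since the spread among mice determines how firmly we can claim it.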